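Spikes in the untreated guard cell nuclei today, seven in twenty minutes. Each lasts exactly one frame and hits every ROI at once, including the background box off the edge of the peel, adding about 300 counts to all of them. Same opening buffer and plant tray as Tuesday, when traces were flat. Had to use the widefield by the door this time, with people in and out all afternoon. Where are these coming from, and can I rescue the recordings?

My best bet is room light from the door. An equal jump in every ROI, even off the peel, means added light or a camera offset glitch, and rules out calcium. Lamp flicker would scale with brightness.

I'll record with excitation off while someone opens the door, then repeat with the camera port closed. If spikes vanish, it's stray light, and I need a blackout cloth and a door sign. If they persist, I'll check the camera cable and power supply, or return to Tuesday's microscope.

The recordings should be fine. I'll subtract each frame's background from every ROI before calculating ΔF/F, then check those seven frames. Any with residual spikes or saturated pixels get marked as missing, using the same rule for treated samples.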